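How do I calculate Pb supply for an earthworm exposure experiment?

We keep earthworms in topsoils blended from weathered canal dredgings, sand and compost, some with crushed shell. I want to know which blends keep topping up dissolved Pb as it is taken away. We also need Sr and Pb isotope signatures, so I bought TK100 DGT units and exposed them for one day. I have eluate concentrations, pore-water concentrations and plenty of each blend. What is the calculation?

The most important step is to get Chelex units for the Pb supply question. The calculation assumes that a sampler takes up metal without otherwise altering its surroundings. TK100 swaps protons for the cations it binds, and the acid can apparently detach Pb from the solids. The result may be about three to ten times higher than with Chelex, even when blanks and replicates look excellent. Expect the most trouble in weakly buffered blends, but do not count on the shell to prevent it.

1. Deploy Chelex and TK100 in separate portions of each blend, matching moisture, temperature and duration. Measure dissolved Pb under those conditions too.
2. Elute and find the bound mass, M = ce(Vlayer + Veluate)/fe. Here ce is the eluate concentration, the volumes are those of the binding layer and eluate, and fe is the recovery for that resin and the fraction you analysed.
3. Calculate cDGT = MΔg/(DAt). With M in ng, diffusion layer thickness Δg in cm, diffusion coefficient D in cm²/s, window area A in cm² and time t in seconds, the answer is in µg/L.
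4. Divide by pore-water Pb to obtain R. Around 0.2 means that topping up is limited.
5. Compare resins, and follow Chelex wherever TK100 is clearly higher. R above 1 indicates mobilization once measurement errors are excluded, but lower values can also be inflated. Any unpaired TK100 result is only a ceiling, since the excess varies too much for a standard correction.
6. Compare pH at the sampler face with bulk pH, and titrate each blend with acid to measure buffering. This tests the acid explanation, which is likely but unproven.

Your TK100 units are still the right choice for Sr, which competing cations seem to displace from Chelex. They also suit isotope ratios. However, dredgings may hold Pb from several sources, so confirm that both resins give the same Pb signature.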